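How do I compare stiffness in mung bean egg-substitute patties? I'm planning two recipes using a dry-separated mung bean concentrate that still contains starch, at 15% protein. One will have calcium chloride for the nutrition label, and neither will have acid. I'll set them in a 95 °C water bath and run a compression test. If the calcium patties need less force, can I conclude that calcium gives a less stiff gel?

The telling detail is your dry-separated, starch-containing concentrate, heated with calcium chloride and no acid. Pea, lentil and faba bean concentrates of that type lose compression hardness under this treatment, while their small-strain storage modulus, G′, shows no clear change. Hardness is read at large deformation and G′ at very small deformation, so a lower force is not enough for your conclusion.

Whether the same split occurs in mung bean isn't established, but you can check your own patties. Divide one batch into replicate portions with and without calcium, and heat them identically. Run your compression test on some. On the others, which are the ones that answer your question, use a rheometer to measure G′ within the linear strain range at one frequency, say 1 rad/s. Cut a patty from each recipe and photograph any voids.

If force falls but G′ stays level or climbs, compression is not tracking stiffness in your recipe. Call the patties less hard, and add "less stiff" only if G′ falls as well.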